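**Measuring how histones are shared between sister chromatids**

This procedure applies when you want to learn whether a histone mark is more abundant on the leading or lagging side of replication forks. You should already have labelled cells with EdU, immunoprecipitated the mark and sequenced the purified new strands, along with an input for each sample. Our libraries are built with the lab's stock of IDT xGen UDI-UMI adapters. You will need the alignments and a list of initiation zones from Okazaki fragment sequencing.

The usual score is (F − R)/(F + R), with F and R taken from forward and reverse read 1 alignments, but it assumes that read 1 matches the nascent strand. Our adapters reportedly deliver the complement, so that score would silently exchange leading and lagging. Use **(R − F)/(R + F)**. The numerical settings below are starting points for mouse stem cells.

1. Include a control with a known preference, using the same adapters and pipeline. H4K20me2 is strongly leading-biased in MCM2-2A cells and moderately lagging-biased without POLE4. You need this because the inversion is documented only by a methods note citing the manufacturer.
2. Trace how the code assigns strands. If it already swaps them, another correction will restore the error.
3. Count each strand in 1 kb windows, scale to counts per million and average over 30 neighbours per side. This adjusts for depth and reduces noise.
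4. Subtract the matched input strand by strand, and raise negative values to zero. This removes background unrelated to the mark.
5. Remove windows with both strands under 0.3 counts per million, since ratios of tiny values are unstable.
6. Calculate the corrected score and average it around the initiation zones. Forks move outwards from these zones, so leading bias is negative on the left and positive on the right.
7. Inspect the control first, and reverse the sign throughout if it is mirrored. Matching replicates, symmetric wild type and opposing old and new histone profiles cannot reveal a flip, because all are preserved by it.
8. Repeat the control whenever the protocol changes. Counting read 2 or sequencing the parental strand also reverses orientation, and other UMI adapters need not behave like ours.
9. Follow up weakened asymmetry with spike-in-normalised ChOR-seq. A ratio cannot separate restored recycling from histone loss on the favoured strand.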